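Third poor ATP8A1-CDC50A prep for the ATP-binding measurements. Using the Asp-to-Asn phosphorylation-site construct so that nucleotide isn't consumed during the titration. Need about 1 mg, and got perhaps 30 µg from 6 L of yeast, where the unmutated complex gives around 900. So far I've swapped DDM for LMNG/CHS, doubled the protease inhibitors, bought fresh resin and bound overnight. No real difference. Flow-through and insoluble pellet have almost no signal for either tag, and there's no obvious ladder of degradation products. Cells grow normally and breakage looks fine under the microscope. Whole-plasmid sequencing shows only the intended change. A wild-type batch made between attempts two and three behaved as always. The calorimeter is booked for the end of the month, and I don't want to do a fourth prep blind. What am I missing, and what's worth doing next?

The mutation itself is the likeliest cause. Changing the phosphorylated aspartate can sharply lower expression of both flippase subunits in yeast, possibly because weaker CDC50 association leaves unassembled protein to be cleared in the cell without a ladder. Your empty flow-through and pellet, with normal wild-type yields, suggest there was little to purify. At your current yield, 1 mg would take about 200 L.

Not every flippase need behave this way, so blot whole cells and membranes from 50 mL inductions of mutant and wild type for both tags, using several fresh transformants and loading equal total protein. Weak mutant signal would confirm poor accumulation, which no change to the purification will fix. If it is strong, check the washes and resin.

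Meanwhile, I would pursue these options:

- Use wild type with AMP-PCP for the booked session. One or two preps should suffice, although you will be measuring the analogue's affinity. Match magnesium, pH and detergent between cell and syringe, and run a buffer titration.
- If it must be ATP, try wild type without magnesium and with 1 to 2 mM EDTA. This suppresses hydrolysis but measures free ATP binding.
- If MgATP is essential, your 30 µg may suffice for thermophoresis or radioligand binding, provided it is intact heterodimer.

The DGET glutamate-to-glutamine mutant is more likely to give wild-type yields, but it should still become phosphorylated, which complicates the heats. I would only scale up the aspartate mutant again if a small trial, perhaps induced at 18 °C, showed a large improvement.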